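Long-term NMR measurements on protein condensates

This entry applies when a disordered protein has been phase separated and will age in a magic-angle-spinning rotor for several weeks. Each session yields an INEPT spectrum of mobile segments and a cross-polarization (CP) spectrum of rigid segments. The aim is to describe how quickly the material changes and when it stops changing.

1. Draw two expected curves. CP may grow and level off, whereas INEPT may dip slightly and then rise with narrowing lines. The liquid left beside the solid probably tumbles faster, improving transfer, so a forced decay can point the wrong way.
2. Acquire both spectra upon packing and frequently for two days. Solid can be present within hours.
3. Fit the initial slopes independently. They need not balance, possibly because both experiments miss protein with intermediate motion.
4. Continue after CP stops changing, since INEPT may still increase. Allow about 10% variation between sessions.
5. Correct INEPT before interpreting it as an amount. Measure proton and carbon T2, then divide the area by exp(−tH/T2H − tC/T2C), using the total transfer delays tH and tC.
6. Examine parallel samples by microscopy and supernatant gels, because dissolution and proteolysis also sharpen lines.
7. Establish the size and timing for your own sample. The evidence is narrow and findings vary between labs. Bulk phases may rise less, and uniformly solidifying or RNA-stabilized condensates may not rise at all.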